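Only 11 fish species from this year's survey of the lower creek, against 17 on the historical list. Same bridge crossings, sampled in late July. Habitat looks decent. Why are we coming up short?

Most likely the historical list pools many years, seasons and gears, so 11 from one survey may be normal. Check the dates and methods behind the six missing species, and look for these patterns:

- Species recorded only once or twice may be strays, misidentifications or outdated names. Compare against individual past surveys instead.
- Missing catfish, darters or pool fish suggest sampling gaps. Add electrofishing, riffle kick-seining or overnight traps, covering about 40 stream widths away from the bridge. If you seined and can see a metre or more underwater, snorkel the pools too, since small seines often miss chub, dace and bass.
- Suckers and other migrants may have left by July, so revisit in spring.
- Formerly common residents may really have declined. Check for downstream barriers, recent drying and low dawn oxygen.

If extra sampling keeps adding species, effort was the limit. For any still missing, try eDNA before calling them lost.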